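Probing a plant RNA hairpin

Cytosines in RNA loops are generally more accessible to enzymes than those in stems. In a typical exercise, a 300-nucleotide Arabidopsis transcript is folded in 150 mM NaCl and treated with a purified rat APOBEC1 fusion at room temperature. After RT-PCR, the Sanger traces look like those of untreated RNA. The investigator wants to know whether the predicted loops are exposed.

A mixed C/T peak appears only when the enzyme has converted roughly 5–10% or more of the molecules at that position. An unchanged trace can therefore reflect an inhibited enzyme as easily as a protected base. Purified rat APOBEC1 can fall below detection at 75 mM NaCl or at 25 °C, so ordinary folding conditions say little about these loops.

Repeat the treatment in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, with about 20 mM total NaCl. Include salt from both the folded RNA and the protein, calculating each as stock concentration × added volume / reaction volume. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C. Measure T/(C+T) on the sense strand against a no-enzyme control, expecting only about 25% at favorable unpaired cytosines following A or U.

Findings differ between laboratories, so locate your own limit with 20, 50, 75 and 150 mM NaCl. Lower salt can also alter folding, and any structural conclusion applies to the conditions used.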